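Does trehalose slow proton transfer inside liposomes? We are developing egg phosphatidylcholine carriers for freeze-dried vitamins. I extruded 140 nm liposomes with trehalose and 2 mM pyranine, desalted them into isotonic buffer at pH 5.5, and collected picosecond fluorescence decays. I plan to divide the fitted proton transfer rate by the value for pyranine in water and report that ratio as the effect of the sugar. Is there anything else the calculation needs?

Best answer: It needs a different denominator, measured in dye-loaded liposomes without trehalose. Encapsulation in phosphatidylcholine can by itself take pyranine from about 9 ns⁻¹ to about 5 ns⁻¹, and your ratio would credit that to the sugar. Even in a roomy interior, inner-leaflet lipid greatly outnumbers the dye, so weak membrane association could affect much of it.

Gel-filter both preparations just before measuring, because external dye pulls the decay toward the water value. Excite near 400 nm, detect at 440–470 nm, and fit the initial decay with the instrument response included. Start at 5 ns⁻¹ and let the rate float between 2 and 12 ns⁻¹. Then report k(liposomes with sugar)/k(liposomes without sugar).

The evidence for the slowdown is thin and concerns POPC, so check your egg lipid by running free dye, unfiltered liposomes and filtered liposomes in matched buffer. Only the last should be markedly slower.

If you also want to know what trehalose does at the headgroups, use lipid-tethered pyranine. Trapped dye can miss surface changes despite its apparent membrane contact.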